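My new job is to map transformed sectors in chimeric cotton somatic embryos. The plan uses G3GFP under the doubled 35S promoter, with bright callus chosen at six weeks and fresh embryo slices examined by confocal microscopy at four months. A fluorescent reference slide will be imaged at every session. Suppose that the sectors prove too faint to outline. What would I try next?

People would suspect a weakening laser, but the reference slide would expose that directly.

The untested step is that I choose my label in unorganised cells and read it after they have specialised. Visibility need not survive such a transition, because a marker's performance depends on the cells that contain it. Where it fails, labelled cells pass for unlabelled ones.

So bright callus wouldn't guarantee bright sectors. I could draw the transformed regions too small, overstate chimerism, and then lose months trying new promoters.

I should try a different protein first. In cotton, G3GFP pales during somatic embryogenesis, although it starts out as strong as sfGFP and Clover. Those two still shine in four-month embryos from the same vector and promoter, so general inactivity of doubled 35S can't be the explanation. The actual cause is unknown.

I'd swap in Clover, alter nothing else, and regenerate several independent lines of each construct together. I'd compare callus and stage-matched embryos with identical settings, after subtracting empty-vector background. If both fade, I'll investigate promoter or tissue. If only G3GFP loses ground across lines, I'll map with Clover.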